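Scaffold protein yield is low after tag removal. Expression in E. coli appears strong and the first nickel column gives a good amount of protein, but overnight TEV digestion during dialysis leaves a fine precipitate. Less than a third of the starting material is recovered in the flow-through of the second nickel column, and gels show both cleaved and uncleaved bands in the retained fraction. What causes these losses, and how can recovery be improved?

Most likely, incomplete cleavage is costing you twice. Scaffold proteins self-associate, so uncleaved molecules hold cleaved ones on the nickel column. Add 20 to 50 mM sodium cholate before loading and to the wash to separate them. To improve cleavage, dialyse out the imidazole first, then use about 1 mg TEV per 20 mg scaffold with 1 mM DTT and 0.5 mM EDTA. Check completion on a gel, and remove DTT and EDTA before the column.

Cleaved scaffold can also bind the resin weakly by itself. Include 20 mM imidazole and 300 mM NaCl, use no more resin than needed, and collect the washes.

The precipitate probably reflects high protein concentration or low salt during dialysis. Keep the scaffold near 1 mg/mL in Tris at pH 8 with at least 100 mM NaCl, at 4 °C. TEV also precipitates readily, so the cloudiness may contain little scaffold.

To find the main loss, run equivalent amounts of pellet, supernatant and column fractions on one gel. Wash the loaded column with 40 mM imidazole, then cholate: release by the first suggests resin binding, and by the second, self-association.

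Keep the retained fraction, since you can dialyse and digest it again. If recovery stays poor, leave the tag on, as tagged scaffold makes good discs unless you need to purify them by your target's His tag.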